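A control isolates a property only if it preserves the material that carries it. Lipid-protein disks that ferry a signal to mouse blood progenitors can increase cell numbers with no signal aboard, by an unknown mechanism. Replacing loaded disks with buffer hides this contribution and exaggerates the signal's.

Similarly, a shortened ligase can require a partner protein to build ubiquitin chains, even when that partner cannot transfer ubiquitin. Omitting the partner suggests chemistry where presence is enough. Both problems call for an inactive version in the same amount.

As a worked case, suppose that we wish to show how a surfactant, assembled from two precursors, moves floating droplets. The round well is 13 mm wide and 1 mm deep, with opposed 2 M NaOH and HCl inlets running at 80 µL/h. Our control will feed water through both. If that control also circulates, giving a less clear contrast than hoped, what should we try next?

The substitute differs from the treatment in several ways, and all their effects get pooled. Water is the buffer of the first example: it removes the feeds' density, salt and reaction heat together with the switch. Water alone can give four lobes, and adjusting it until it looks still would only encourage us to overcredit the surfactant.

Opposed molar feeds can produce paired vortices without surfactant, possibly buoyantly, so even two vortices turning away from the base would not demonstrate Marangoni driving.

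Unlike the disks, the feeds contain no cargo to remove, so disable the chemistry in the well. Restore acid and base at 80 µL/h and 1 mm depth, and leave out each precursor in turn. Compare two-minute flow maps, then assess clustering independently. Credit the surfactant only with what those omissions remove or change, which should chiefly be the clustering.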